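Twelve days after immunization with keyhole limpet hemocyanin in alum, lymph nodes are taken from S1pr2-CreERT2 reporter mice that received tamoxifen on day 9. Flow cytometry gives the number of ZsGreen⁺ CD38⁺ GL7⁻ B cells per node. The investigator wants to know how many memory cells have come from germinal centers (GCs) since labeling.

Start with how a cell turns green. The driver acts in GC cells and in activated cells that become memory directly, so:

Labeled memory = GC-derived + GC-independent.

The second term can be half the total, and it persists with later tamoxifen because both routes keep running. Requiring switching removes about half of the first term, while requiring antigen binding can favor the second.

The routes do differ in proliferation. A stable label that is no longer synthesized falls to 1/2ⁿ after n divisions, so four divisions leave one-sixteenth.

Therefore, cross in Vav-tTA and Col1a1-tetO-H2B-mCherry. Stop synthesis on day 6 with 2 mg intraperitoneal doxycycline, followed by six days of 1 g/L in 5% sucrose water. Keep the tamoxifen and harvest dates. With each mouse's follicular cells as the bright reference and GC cells as the dim reference:

GC-derived memory ≈ labeled memory × mCherry-dim fraction.

This is approximate because division outside GCs also dilutes mCherry. Findings elsewhere are mixed, so verify that dim memory cells carry more somatic mutations than bright ones.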